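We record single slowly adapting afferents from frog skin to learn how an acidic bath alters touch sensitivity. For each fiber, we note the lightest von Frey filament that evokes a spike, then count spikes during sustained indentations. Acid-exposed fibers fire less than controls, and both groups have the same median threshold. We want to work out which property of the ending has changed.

Model firing above threshold as R = g(F − T), with force F, gain g and threshold T. Either lowering g or raising T removes spikes, so the interpretation depends on knowing T.

A filament reports T rounded up to the next available force. If neighbors deliver 2 and 4 mN, thresholds of 2.2 and 3.8 mN both read as 4. Equal medians therefore cannot establish equal T.

To remove the rounding, make force continuous. Drive a feedback-controlled probe at the most sensitive spot so that F = kt, initially with k = 10 mN/s for 10 seconds. Slow it if pilot fibers fire immediately, then fix rate and tip. A first spike arriving at latency L, after conduction delay d, gives T ≈ k(L − d). Use the measured force at that moment, scoring silent fibers as above maximum.

Call T preserved only if the confidence interval for the group ratio excludes a meaningful shift. Then plot sustained firing against F − T. Converging curves point to threshold, while unequal slopes point to gain.

Experimental support for the ramp's advantage is indirect, so check both methods on the same fibers.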